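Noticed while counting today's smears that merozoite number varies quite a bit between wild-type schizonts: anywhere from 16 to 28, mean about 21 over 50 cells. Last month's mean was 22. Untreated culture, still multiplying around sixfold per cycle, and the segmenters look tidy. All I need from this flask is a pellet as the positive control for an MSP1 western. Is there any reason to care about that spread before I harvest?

No, go ahead and harvest. A range of 16 to 28 merozoites is ordinary variation between schizonts, and means of 21 and 22 are effectively the same for smear counts. Tidy segmenters and sixfold growth say the culture is healthy.

What matters for the blot is stage, and yours is right, since MSP1 is abundant in schizonts. Take them before many burst, saponin-lyse and wash cold with protease inhibitors until the supernatant is clear, then freeze in single-use aliquots. Expect the full-length protein at around 200 kDa, possibly with smaller bands from normal processing just before egress.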